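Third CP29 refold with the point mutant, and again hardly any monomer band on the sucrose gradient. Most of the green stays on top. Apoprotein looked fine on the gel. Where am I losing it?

Most likely you're losing it at folding, with the mutant failing to bind pigment stably and dropping out with the potassium dodecyl sulfate precipitate. That is especially plausible if you changed a chlorophyll ligand or a residue in a stabilising ion pair. A clean apoprotein band says nothing about foldability.

Run wild type alongside with the same pigments, and put equivalent amounts of the KCl pellet, supernatant, any nickel column fractions, and gradient top, monomer zone and pellet on a gel. Any saved fractions are worth running now.

If only the mutant ends up in the pellets, it is misfolding, so try less protein and a greater pigment excess. If it elutes green from nickel but loses pigment on the gradient, it is probably folding and then falling apart. Keep it at 4 °C and dark, reduce dodecyl maltoside to about 0.03%, or substitute a quick size exclusion run.

If wild type fails too, suspect the pigments, particularly the xanthophylls. Make a fresh mix with enough lutein and a chlorophyll a/b ratio near 3, and use fresh reductant.

Before the next overnight spin, excite chlorophyll b near 475 nm. Folded complex emits near 680 nm, whereas uncoupled b emits near 655 nm. If only wild type ever shows transfer, try a more conservative substitution, as that residue may be essential.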